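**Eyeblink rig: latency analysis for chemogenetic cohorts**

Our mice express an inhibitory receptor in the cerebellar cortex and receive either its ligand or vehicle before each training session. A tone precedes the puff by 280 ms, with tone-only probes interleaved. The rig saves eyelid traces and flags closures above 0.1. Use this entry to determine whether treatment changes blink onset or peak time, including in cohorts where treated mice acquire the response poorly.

Flagged events come from two sources: learned blinks and small spontaneous movements with random timing. Poor learners supply proportionally more of the latter, so their raw onsets and peaks can falsely suggest mistiming.

1. Measure flagged probes with flat baselines, searching past 280 ms, so that late peaks are captured without a puff reflex.
2. Chart amplitude against latency by treatment, because spontaneous events show up as low, widespread points. Check session one and stimulus-free periods to gauge this background.
3. **Always include trial amplitude in the main analysis**, so that similar blinks are compared. For onset and peak separately, fit `latency ~ treatment + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`. Require overlapping amplitudes and use a spline for curvature. Never center within mouse or treatment, which cancels the group adjustment.
4. Rerun without amplitude, since adjusting can mask a real joint effect.
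5. While blinded, raise the threshold above the low points. Repeat the fit and compare per-mouse coefficients of variation at both thresholds, because stray events also inflate spread.
6. Give frequency, size and both timing estimates with confidence intervals, so readers can judge each separately.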